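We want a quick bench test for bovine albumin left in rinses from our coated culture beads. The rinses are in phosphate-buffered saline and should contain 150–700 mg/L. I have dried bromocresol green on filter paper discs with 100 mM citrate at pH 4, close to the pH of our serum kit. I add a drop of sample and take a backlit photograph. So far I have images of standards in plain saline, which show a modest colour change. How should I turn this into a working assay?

On filter paper, bromocresol green can give a calibration two to three times steeper about one pH unit above its usual solution recipe. Your strong citrate may also flatten or bend the curve.

Remake the discs with 2.5 mM dye in 10 mM citrate at pH 5, alongside sets at pH 4 and 6. Calibrate all three in triplicate in one session, taking red-channel readings at 15 minutes. Compare slopes, linear ranges and detection limits (3.3 × the intercept's standard deviation / slope magnitude). A green blank is no reason for rejection, but watch pH 6, which may be steep over too narrow a range.

Next, compare 10, 25 and 50 mM citrate, using standards in both saline and your rinse buffer. Phosphate can overpower weak citrate and give falsely high readings. If it does, try more citrate or a lower pH, rechecking pH after any large change in strength. Confirm recovery from spiked rinses. These starting values rest on limited work with bovine albumin, so verify them on your discs.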